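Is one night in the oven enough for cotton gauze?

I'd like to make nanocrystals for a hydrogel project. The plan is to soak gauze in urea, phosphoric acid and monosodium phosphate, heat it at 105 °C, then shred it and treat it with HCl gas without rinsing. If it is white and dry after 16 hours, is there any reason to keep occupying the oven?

Looking white and dry says nothing about whether urea remains, because urea is a white solid that decomposes only slowly at 105 °C. Cut this cure short and your unrinsed cotton will turn black, for good, almost the instant it meets HCl gas at room temperature. Curing for 72 hours at 105 °C, with the fumes vented, avoids that. A little brown on the outside is normal. Keep the oven for three days, then blend the gauze, let it pick up room moisture, and run your hydrolysis.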